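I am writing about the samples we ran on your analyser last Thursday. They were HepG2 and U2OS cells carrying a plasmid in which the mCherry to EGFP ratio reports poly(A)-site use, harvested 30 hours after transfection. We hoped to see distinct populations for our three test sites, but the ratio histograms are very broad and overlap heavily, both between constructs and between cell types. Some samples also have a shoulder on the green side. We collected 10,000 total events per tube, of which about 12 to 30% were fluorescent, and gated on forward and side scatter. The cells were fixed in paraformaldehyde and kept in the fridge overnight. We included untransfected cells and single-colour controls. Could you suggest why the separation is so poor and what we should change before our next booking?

The likeliest problem is that dim cells, doublets and dying cells are broadening a ratio measured on only 1,200 to 3,000 positive events. The green shoulder could be autofluorescence, which fixation increases and HepG2 has plenty of, or recently transfected cells, since mCherry matures more slowly than EGFP.

You can check this in Thursday's files. Gate singlets on area against height, apply compensation from your single-colour controls, and plot mCherry against EGFP on log axes. Keep cells at least tenfold above untransfected background in the colour common to both isoforms, excluding off-scale events, then compare median log ratios. A shoulder confined to dim cells suggests background, while one that persists in bright cells suggests maturation or a real subpopulation. Parallel diagonals mean your sites do differ.

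For the next booking, harvest at 48 hours and run the cells live, filtered, and with DAPI or a far-red viability dye. Collect at least 10,000 gated positive cells, in triplicate, and use 561 nm excitation for mCherry if available. Bring strong-site and inactivated-site controls to define the range in each cell type. Overlapping histograms are fine if the medians differ reproducibly.

If those controls separate but your test sites don't, check the isoforms by RT-qPCR, as the sites may simply be similar. If the spread remains too wide, use less plasmid or integrate the reporter. If the sites separate but HepG2 and U2OS still look alike, compare their endogenous isoform ratios and, if those differ, integrate the reporter with piggyBac. Transient transfection is fine for ranking sites within a line, but can mask differences between lines.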